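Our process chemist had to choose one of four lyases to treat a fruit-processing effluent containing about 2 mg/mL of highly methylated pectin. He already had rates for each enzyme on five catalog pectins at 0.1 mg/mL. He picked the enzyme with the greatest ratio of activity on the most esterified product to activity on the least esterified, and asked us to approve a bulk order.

Screening rates arise from a product's chain length and concentration as well as its methylation. Length can dominate, so his ratio might reward an enzyme that favors fragments. Dilute assays also reward low Km, which methylation often changes much more than Vmax. That advantage could disappear or invert in the effluent.

Before ordering, he should size the pectins by size-exclusion chromatography, verify their methylation and retest on products of comparable length across 0.01–2 mg/mL. He should then choose by the rate at 2 mg/mL on pectin resembling the effluent's in both size and methylation.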